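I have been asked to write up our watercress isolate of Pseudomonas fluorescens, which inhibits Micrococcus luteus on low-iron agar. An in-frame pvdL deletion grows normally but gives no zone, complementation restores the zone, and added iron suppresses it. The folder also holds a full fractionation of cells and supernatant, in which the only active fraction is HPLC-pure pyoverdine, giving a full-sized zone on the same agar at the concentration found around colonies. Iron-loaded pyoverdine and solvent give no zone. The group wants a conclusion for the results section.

I should name pyoverdine as the inhibitor and write the section from the data we have.

I would hesitate if the case rested on the mutant and the iron plates alone. Disabling pyoverdine synthesis can also remove a separate antimicrobial, perhaps because the two share machinery or because one depends on pyoverdine signalling. Complementation would bring both back, and iron would shut both down. All those results could therefore agree while pyoverdine itself did very little. I would then need to purify it, test realistic doses and look for conditions in which it is made without any inhibition.

Here the fractionation settles the matter. The activity purifies with pyoverdine, and the pure compound gives the whole zone at the level the colonies produce. The dose is what persuades me most, since a faint zone from a huge excess would have explained little. There is no missing activity for a second compound to account for, so I have no reason to request a survey of media or further deletions.

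I will write it in the usual order.

1. I will present the wild type, deletion and complemented strain together with their growth, to show that the gene is required.
2. I will show the iron-supplemented plates, to establish that inhibition needs low iron.
3. I will put the fraction assays beside the purity trace, and state the tested dose next to the concentration around colonies. This is the evidence that identifies the compound.
4. I will finish with the controls. The blank excludes the solvent, and the loss of activity when pure pyoverdine is loaded with iron supports sequestration.

My conclusion will read: "Pyoverdine accounts for the inhibition of M. luteus by this isolate on low-iron agar, most likely by withholding iron." I will keep the claim to this indicator and these conditions.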